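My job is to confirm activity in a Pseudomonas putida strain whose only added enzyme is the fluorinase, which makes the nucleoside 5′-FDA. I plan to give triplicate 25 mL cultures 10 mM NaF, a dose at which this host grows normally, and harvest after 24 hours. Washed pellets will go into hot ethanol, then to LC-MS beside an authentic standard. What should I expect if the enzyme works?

The obvious fear is that fluoride will leave me too few cells, but this dose allows normal growth.

I do notice that I am keeping only one side of a separation. That gives a false negative when nearly all the target is on the other side. It happens in strains engineered to convert 5′-FDA onward to the sugar phosphate 5′-FDRP. Despite its charge, that product ends up mostly in the medium, through fluoride-damaged membranes or perhaps an exporter, so pellets from healthy-looking cultures are almost empty.

My strain, however, has only the fluorinase. Its product is 5′-FDA, which is known to be recoverable from such cells under these conditions. The fraction I am keeping is therefore a proper place to look.

I expect a peak matching the standard in retention time and mass. I will pellet, wash and extract as planned.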